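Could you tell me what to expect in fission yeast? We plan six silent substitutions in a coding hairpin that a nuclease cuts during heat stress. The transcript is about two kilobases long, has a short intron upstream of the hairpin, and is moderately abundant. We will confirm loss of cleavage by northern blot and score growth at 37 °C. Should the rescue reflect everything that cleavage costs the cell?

Your substitutions are silent only to the ribosome. When several machines read one sequence, a change meant for one can accidentally instruct another.

Your intron provides a splice donor, and the six changes might give it a new partner. In budding yeast, synonymous edits can create such an acceptor, which probably feeds the RNA into spliceosome-mediated decay. For your organism this is only a suspicion, but it would make rescue too small despite a clean blot.

Choose codons that add no pyrimidine-A-G motif, and run RT-PCR from upstream of the donor to beyond the edit, sequencing unexpected products. Compare a functional in-frame deletion of a few hairpin-tip codons. If it rescues better, test whether disabling the donor closes the gap. Since that also disrupts normal intron removal and may ruin the protein, include donor-only and deletion-plus-donor controls. Take your estimate from an allele with no added junctions.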